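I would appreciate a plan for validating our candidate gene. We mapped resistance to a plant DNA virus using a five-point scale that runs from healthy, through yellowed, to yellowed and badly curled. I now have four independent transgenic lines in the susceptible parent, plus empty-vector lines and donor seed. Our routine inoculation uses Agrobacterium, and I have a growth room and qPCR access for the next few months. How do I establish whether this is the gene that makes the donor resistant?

The most important change is to give each symptom its own score and use susceptible plants as the benchmark. On its own, a gene can cut virus tenfold or more and suppress one symptom while barely touching another. Your mapping scale would follow the surviving symptom and could make a working gene look useless.

1. Revisit the mapping records. If resistant homozygotes were sicker than the donor, expect partial protection. Intermediate heterozygotes suggest that dosage matters.

2. Grow about ten inoculated plants per line, enough to reveal large effects. Include the empty-vector lines and mocks of every line.

3. Hide the genotypes and rate yellowing, curling and any other prominent symptom against matching mocks. Use 1 for absent, 2 for faint, 3 for clear on at least two leaves, 4 for widespread and 5 for severe throughout. Take neither a sum nor a maximum.

4. Score at about 10, 14 and 28 days, adjusting to disease in the controls. Early differences may disappear, and green plants may yellow later.

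5. For each symptom, compare each line with the empty-vector plants by a Mann–Whitney test, correcting for multiple comparisons.

6. Measure viral DNA in young tissue by qPCR. Fold reduction equals control load divided by line load. Check which symptoms track it, since the evidence that they separate comes from just one system.

7. Repeat, specifying the informative symptom beforehand. Conclude resistance if independent lines again carry less virus and show at least one reduced symptom, even if they look worse than the donor. Report lingering symptoms as incomplete protection. Milder disease at unchanged load suggests tolerance.

8. Confirm with a bacteria-free inoculation, such as bombardment, because an immune receptor might simply hinder delivery by Agrobacterium.

9. Before accepting a negative, check the splice isoform and the protein. A short isoform may be inactive, and abundant transcript does not guarantee detectable protein.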